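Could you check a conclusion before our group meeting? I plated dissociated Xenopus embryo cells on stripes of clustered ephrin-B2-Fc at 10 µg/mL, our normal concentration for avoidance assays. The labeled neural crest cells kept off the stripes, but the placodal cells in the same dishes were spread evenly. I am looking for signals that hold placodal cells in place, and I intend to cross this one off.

Coat new stripes at 50 µg/mL, alongside your 10 µg/mL, before crossing it off. Holding cells in place can require more protein than repelling them, so the crest response does not validate your dose for placodal cells. Match Fc controls to both doses in molarity and antibody. Score each population separately as on-stripe density divided by the sum of on- and off-stripe densities. Placodal values above 0.5, with controls near 0.5, indicate accumulation, and filming will show whether the cells stop. Fivefold is only a provisional guide, so titrate further if needed.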